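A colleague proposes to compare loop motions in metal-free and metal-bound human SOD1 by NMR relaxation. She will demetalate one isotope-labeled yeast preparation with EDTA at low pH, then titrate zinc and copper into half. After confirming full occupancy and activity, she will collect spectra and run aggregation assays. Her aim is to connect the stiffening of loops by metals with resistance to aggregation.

The two halves cannot be assumed to differ only in metals. This procedure leaves human SOD1 with little of its original free cysteine labeling, and both proposed quality checks are blind to that change.

She should retain some as-isolated protein and report occupancy and maleimide-PEG gel shifts for all three forms before booking the spectrometer.

The most valuable addition is a reversal. She should dialyze remetalated protein thoroughly against 0.1 M sodium acetate with 10 mM EDTA at pH 3.8, establish that the metals have left, and repeat the labeling. Back in NMR buffer, its spectrum can be compared with that of the original metal-free half.

If remetalated protein resists conditions that aggregate as-isolated protein, she should retest the twice-stripped sample in those conditions, using the original metal-free half as the positive control. Restored aggregation supports metal protection, though only of a modified protein unless labeling recovers too. If the control alone aggregates, she should regard the remetalated sample as lastingly changed and collect the relaxation data on as-isolated protein of stated occupancy.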